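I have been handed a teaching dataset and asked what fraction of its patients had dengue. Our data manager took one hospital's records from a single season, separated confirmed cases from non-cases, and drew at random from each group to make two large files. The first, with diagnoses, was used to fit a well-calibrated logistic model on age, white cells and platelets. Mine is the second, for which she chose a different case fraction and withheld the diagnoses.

Estimating prevalence from scores goes wrong when cases or non-cases look different in the new population, as they often do between hospitals. Here both files were randomly drawn from the same two groups, so only the proportions differ systematically. Ordinary expectation-maximisation is appropriate.

I will start π at the training prevalence t and adjust each prediction p using logit(q) = logit(p) + logit(π) − logit(t), where logit means log odds. Then I will replace π with the mean q, repeat until it settles, and report it with a bootstrap interval.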